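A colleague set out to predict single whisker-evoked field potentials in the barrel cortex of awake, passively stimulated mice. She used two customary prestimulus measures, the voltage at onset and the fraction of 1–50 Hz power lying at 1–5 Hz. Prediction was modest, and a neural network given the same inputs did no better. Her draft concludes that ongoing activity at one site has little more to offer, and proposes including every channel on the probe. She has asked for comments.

The conclusion is premature, because both models received the same narrow summary of the spectrum. A network cannot restore information removed from its inputs. The 1–5 Hz band was inherited from work under anesthesia, whereas waking states also differ at considerably higher frequencies. Keeping it may cost about a third of the variance these two measures could explain.

She should treat the band as a parameter for each recording. After reserving 30% of trials, she should compute power(a to b Hz) / power(1 to 50 Hz) over the two seconds before each stimulus, with several values of a starting at 1 and with b running from 5 to at least 40. Good upper limits often lie above 20 Hz, so a small extension will not do. Keeping onset level in the model, she should pick the band by five-fold cross-validation on the training trials and compare it with 1–5 Hz on the reserved ones. A credible gain exceeds two resampling standard errors, and shuffled trials should predict nothing.

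The additional channels can wait, since they are unlikely to improve on one near layer 4.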